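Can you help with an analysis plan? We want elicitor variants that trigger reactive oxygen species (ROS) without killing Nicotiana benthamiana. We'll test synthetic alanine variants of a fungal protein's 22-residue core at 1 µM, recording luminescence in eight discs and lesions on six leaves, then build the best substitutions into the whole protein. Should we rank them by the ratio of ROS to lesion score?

Your ranking rewards the absence of an effect in a small substitute for the final molecule. If the substitute lacks that effect anyway, perhaps because it is unstable or misshapen, your changes get credit they haven't earned.

Here, nearly every ROS-active peptide could look like a winner, only for the rebuilt proteins to kill. In one fungal family at least, an unmutated free peptide can give ROS without lesions, although the same segment kills at 1 µM fused to His-tagged maltose-binding protein (MBP).

Drop the ratio. Take ROS scores from peptides and lesion scores from purified His-MBP fusions, comparing each with the unmutated core in the same format. Require that the unmutated fusion kills and MBP alone doesn't, across three independent experiments. Expect few true separations, since the two responses may need mostly the same residues. Shortlist only variants whose peptide retains ROS and whose intact fusion loses killing, then retest both responses in the full-length protein.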